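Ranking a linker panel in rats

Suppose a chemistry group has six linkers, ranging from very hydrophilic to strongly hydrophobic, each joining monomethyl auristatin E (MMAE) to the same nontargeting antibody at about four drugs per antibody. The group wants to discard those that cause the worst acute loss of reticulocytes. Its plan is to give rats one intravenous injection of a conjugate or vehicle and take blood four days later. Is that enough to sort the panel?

One injection suits this purpose. Longer studies become necessary when the question is whether two matched hydrophilic linkers, differing in sensitivity to neutrophil proteases, differ in marrow toxicity. Such a pair can leave reticulocytes near control values a week after one dose, yet separate sharply after four weekly doses.

This panel, however, spans a wide range of hydrophobicity, and the endpoint is acute loss. More hydrophobic linkers are expected to bind plasma more, and stronger binders to deplete more reticulocytes within four days. A month of dosing is unnecessary for seeing that.

Give every conjugate at the same dose on day 1, alongside a vehicle group. Count reticulocytes on day 5, divide each group's mean by the vehicle mean, and rank the conjugates by that ratio. Read the result as a ranking of whole linkers, since altering a linker's peptide can change its charge and cleavage along with its hydrophobicity.

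Run the single-dose screen as planned, and discard the candidates with the deepest losses.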